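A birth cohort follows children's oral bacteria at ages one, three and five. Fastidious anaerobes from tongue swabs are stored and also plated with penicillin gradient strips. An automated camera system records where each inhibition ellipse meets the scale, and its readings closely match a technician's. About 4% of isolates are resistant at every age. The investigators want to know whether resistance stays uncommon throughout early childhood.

Question 1. Does agreement between camera and technician validate the 4%?

No. Both read the same strips, which can give falsely low penicillin MICs in these anaerobes at every visit.

Question 2. How should the figure be interpreted?

It is probably too low. Perhaps half the resistance goes undetected, although that amount is uncertain and cannot serve as a correction.

Question 3. What would justify saying "uncommon"?

Retest each age's susceptible isolates, or a random sample, by agar dilution with the same breakpoint. The rate must remain low after adding the missed resistance, scaled up for any sampling.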